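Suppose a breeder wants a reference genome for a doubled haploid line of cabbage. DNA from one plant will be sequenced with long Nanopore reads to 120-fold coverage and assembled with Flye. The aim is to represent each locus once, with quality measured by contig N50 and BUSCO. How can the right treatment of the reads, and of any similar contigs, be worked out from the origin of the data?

Begin with what the reads sample. Every locus in a diploid plant occurs on two homologous chromosomes, and reads come from both. Where the homologues differ enough, an assembler can build a contig for each. The spare one is called a haplotig.

Haplotigs therefore require heterozygosity. When many outlast a purge_dups pass and coverage is deep, one can remove their reads and assemble again over several rounds, a practice that clears them in small tunicate genomes.

Now apply this to the cabbage. A doubled haploid arises by duplication of a single chromosome set, so its homologues are essentially identical. Reads from both support the same sequence and assemble together. There are no divergent alleles from which haplotigs could form.

It follows that two similar contigs probably represent different places in the genome. Cabbage retains many related genes from an ancient genome triplication, so some duplicated BUSCO genes are expected. Discarding their reads would risk real sequence while removing no allelic redundancy.

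Depth follows from the same reasoning. Mean coverage equals total sequenced bases divided by haploid genome size. Each correctly assembled locus should lie near that value, here about 120-fold, whereas two loci collapsed into one would lie near twice it.

The ordinary procedure is thus the correct one:

1. Carry out standard read quality control and retain all passing reads.
2. Assemble them once with Flye and polish the consensus.
3. Identify contaminant and organelle contigs, and omit haplotig purging.
4. Measure assembly length, N50 and BUSCO scores, without trying to force duplication to zero.
5. Map the reads back, checking that they span joins and inspecting regions of unusually high depth.
6. Scaffold with Hi-C data or a genetic map if whole chromosomes are needed.

Keep the read-supported duplicates and give the breeder this assembly as the reference.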